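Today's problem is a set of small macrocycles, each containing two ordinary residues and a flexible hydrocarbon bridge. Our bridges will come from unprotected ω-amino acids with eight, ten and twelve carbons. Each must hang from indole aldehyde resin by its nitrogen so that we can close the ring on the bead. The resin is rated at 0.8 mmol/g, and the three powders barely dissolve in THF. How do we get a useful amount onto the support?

We form an imine and reduce it, and we do so in three parts acetic acid to two parts methanol. Yes, acid protonates amines, but excess amino acid makes it work.

Now, what removes the water? Many of you will say trimethyl orthoformate. Write down 3 Å molecular sieves instead, because here they roughly triple the loading. The reason is unsettled and the evidence is slim, so test both with your own chain length.

For 150 milligrams of resin, dissolve twenty equivalents in 7.5 milliliters of glacial acetic acid. Combine that with the resin, five milliliters of dry methanol and a full five grams of sieves. Shake for eighteen hours at 37 Celsius. Next, pour off the resin suspension, leaving the sieves behind. Only then add thirty equivalents of sodium cyanoborohydride in 2.5 milliliters of dry methanol, and stir for another eighteen hours at room temperature. Hydrogen evolves and HCN may form, so use a vented tube, a hood and cyanide waste.

Finally, wash thoroughly, install Fmoc, and measure its release for every batch.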